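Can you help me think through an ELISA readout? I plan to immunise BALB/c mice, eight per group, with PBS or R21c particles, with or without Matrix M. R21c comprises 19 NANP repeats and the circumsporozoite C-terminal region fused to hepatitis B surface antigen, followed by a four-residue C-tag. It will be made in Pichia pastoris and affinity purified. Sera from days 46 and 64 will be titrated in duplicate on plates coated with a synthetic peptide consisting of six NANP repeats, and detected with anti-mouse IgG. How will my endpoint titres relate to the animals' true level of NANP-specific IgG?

Your endpoint titres should be a good relative measure of NANP-specific IgG, so mice with more of it will have higher titres, and you can compare groups and time points directly.

The main thing to consider is whether antibodies to other parts of the vaccine could bind the plate. The mice may also respond to the circumsporozoite C-terminal region, hepatitis B surface antigen, the C-tag and traces of Pichia protein, but your synthetic peptide contains none of these. Six NANP repeats are enough to present the repeat epitopes, so having 19 in the immunogen creates no important mismatch. Matrix M should raise titres by increasing the real antibody response, while PBS sera should sit at or below the starting dilution and define your background.

As in any ELISA, the titre reflects avidity as well as concentration, so it is reported as a reciprocal dilution and does not convert directly to µg/ml. Use the same cutoff for days 46 and 64, and compare the groups on log-transformed titres, reporting geometric means.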